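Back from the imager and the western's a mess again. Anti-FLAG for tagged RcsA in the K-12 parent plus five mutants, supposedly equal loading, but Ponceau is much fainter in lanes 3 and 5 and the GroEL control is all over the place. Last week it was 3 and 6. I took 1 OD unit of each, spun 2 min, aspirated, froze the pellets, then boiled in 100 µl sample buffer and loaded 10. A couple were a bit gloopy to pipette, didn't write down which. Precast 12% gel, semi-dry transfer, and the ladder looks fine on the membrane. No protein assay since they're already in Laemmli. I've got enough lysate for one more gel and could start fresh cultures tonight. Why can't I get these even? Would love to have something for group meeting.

My best bet is that you're losing cells at aspiration. Mutants making colanic acid can pellet loosely, and cells that keep it anchored can stay suspended, even if their colonies look barely mucoid. Gloopy lysate, from DNA or capsule, then adds pipetting error, which could explain why the faint lane moves. Lane 3 failing twice suggests a strain effect, assuming the same loading order. Transfer is less likely with a good ladder and lane-specific losses.

- For the remaining lysate, note which tubes are gloopy, sonicate briefly or shear through a fine needle, heat for 5 minutes at 95°C and spin for 5 minutes. Load in a different order. If the faint samples recover, it was viscosity. If they stay faint, protein is missing from the tube.
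- Start fresh cultures tonight anyway. Tomorrow, spin a spare 1 ml of each as usual and compare the OD at mid-depth with the starting OD. If it stays cloudy while the parent clears, you've been discarding cells.
- For the blot, add TCA to 10% directly to 1 OD unit of unspun culture, ice for 20 minutes, spin for 10 at full speed and check that the supernatant is clear. Wash with cold acetone and dissolve in sample buffer. Add a little Tris base if it turns yellow. This also stops RcsA, which is very unstable, degrading during harvest.
- Run a Coomassie gel of the new samples first and adjust volumes, since OD can mislead with mucoid strains.

For group meeting, show the rerun beside its Ponceau, with FLAG normalised to total lane protein, and call it preliminary.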